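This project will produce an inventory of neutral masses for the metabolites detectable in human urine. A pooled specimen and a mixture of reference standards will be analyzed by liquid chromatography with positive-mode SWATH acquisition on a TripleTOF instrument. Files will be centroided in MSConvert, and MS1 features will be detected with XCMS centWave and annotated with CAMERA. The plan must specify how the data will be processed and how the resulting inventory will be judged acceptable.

**Rationale.** Mass assignment requires a protonated ion and at least one associated adduct or fragment in the same group. In TripleTOF urine and standard-mixture data of this type, centWave's default prefilter eliminates most associated ions while leaving most protonated ones. At least half of detected compounds consequently lack a mass, and in urine about one known protonated ion in four is also missed. Optimizing peak width or m/z tolerance does not correct this.

**Reference panel.** We will select about ten known compounds, covering low intensities and early retention times, and record their co-eluting ions from the raw spectra. Late, well-resolved standards alone would understate the loss.

**Peak detection.** The principal measure will be removal of the prefilter, using `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. For the standards, we will budget for approximately 2.5 times the default number of features. Where panel ions remain undetected, `snthresh` will be reduced.

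**Grouping.** Features will be grouped by retention time and refined with `groupCorr` at a reduced correlation cutoff, which increases the number of compounds annotated. As neither the optimal cutoff nor the resulting rate of incorrect merging has been determined, we will report the value chosen and examine the panel's groups for unrelated ions.

**Unassigned features.** Isolated ions will be retained as provisional [M+H]+, since about 20% of standards still receive a wrong mass or none. We will also apply findMAIN to groups defined solely by retention time and verify the additional candidates against extracted ion chromatograms.

**Acceptance.** Settings will be assessed by the proportion of recorded panel ions retained and the number of correct neutral masses. Detection of protonated ions alone will not qualify. We will then fix the parameters, with the prefilter disabled, and issue the inventory with supported and provisional masses listed separately.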